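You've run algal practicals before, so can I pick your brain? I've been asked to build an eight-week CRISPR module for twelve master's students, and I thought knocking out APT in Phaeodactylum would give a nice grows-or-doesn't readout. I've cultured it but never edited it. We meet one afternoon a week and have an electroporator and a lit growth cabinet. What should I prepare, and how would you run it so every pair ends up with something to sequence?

APT is a good choice, but colonies take two to four weeks, so pilot it a term ahead and bank confirmed knockouts. Those guarantee everyone a sequence.

Prepare Cas9 protein, two validated guides, primers for a 500 to 800 bp amplicon, and half-salinity L1 plates with 1% agar, 10 µM 2-fluoroadenine and 5 mg/L adenine. The adenine helps more fresh knockouts form colonies, but harms wild type, so keep it out of stock cultures and viability plates. Check that wild type dies on the selection plates, and pour them yourself because the drug is toxic. Use a published Phaeodactylum RNP protocol suited to your electroporator, as delivery is the riskiest step.

1. In week one, pairs electroporate sorbitol-washed, log-phase cells, with no-guide controls. You plate them after two to four days without selection and grow them at 20 °C.
2. In weeks two to four, they design guides, test cutting in vitro and practise PCR on your banked clones.
3. In week five, they count colonies and patch four per pair onto fresh selection.
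4. In week six, they run colony PCR and send products for Sanger sequencing.
5. In week seven, they analyse traces with ICE or TIDE and repeat failures.
6. In week eight, they score growth and present.

Start a backup electroporation two weeks before term so unlucky pairs have colonies to pick. If RNP delivery fails in the pilot, conjugating a Cas9 episome is dependable but slower, so start it beforehand and have students screen.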